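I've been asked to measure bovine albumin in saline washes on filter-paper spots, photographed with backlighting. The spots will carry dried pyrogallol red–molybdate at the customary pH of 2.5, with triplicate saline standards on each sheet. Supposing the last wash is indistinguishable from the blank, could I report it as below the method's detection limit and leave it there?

I'm taking an acidic solution recipe and drying it onto a support, where its best conditions may be different. For tetrabromophenol blue and bromocresol green, the conventional pH can cost half to two-thirds of the slope on paper, for reasons nobody has settled. Would my blank-looking wash just reflect needlessly dull spots?

That would require my reagent to respond more steeply at higher pH, and pyrogallol red–molybdate on paper doesn't. Moving to pH 3 extends its range without adding slope, and at pH 4 the response bends. Extra range is no use for a nearly empty wash.

So I'll keep pH 2.5. I'll calculate the detection limit as 3.3 times the intercept's standard deviation divided by the slope magnitude, and report such a wash as below that concentration.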